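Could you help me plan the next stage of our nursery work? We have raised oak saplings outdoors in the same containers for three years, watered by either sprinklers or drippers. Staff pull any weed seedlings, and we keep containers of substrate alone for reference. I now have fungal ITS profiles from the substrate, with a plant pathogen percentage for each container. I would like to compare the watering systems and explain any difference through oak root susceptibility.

Three years outdoors under irrigation is ample time for mosses and liverworts to establish, and pulling seedlings does not remove them. Their parasites enter the same percentage as oak pathogens, so one fungus living on that green surface could decide your comparison. It might even be missing from the reference containers, which lack the saplings' shade.

Start by scoring surface vegetation in every container. For each variant, subtract its mean share under drippers from its mean share under sprinklers, and divide by the corresponding gap for all pathogens. If that gap is near zero, inspect the raw differences, as opposing responses can cancel.

Spend most of your effort verifying the biggest contributors and looking up what they infect. Then estimate the watering effect on abundance and diversity with and without the largest contributor and any specialists on other hosts. Pursue root susceptibility only if plausible oak pathogens respond, even if there is just one.

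Evidence for this problem is limited and comes from grass pots, so test any suspect against surface cover and sequence oak roots and surface plants separately.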